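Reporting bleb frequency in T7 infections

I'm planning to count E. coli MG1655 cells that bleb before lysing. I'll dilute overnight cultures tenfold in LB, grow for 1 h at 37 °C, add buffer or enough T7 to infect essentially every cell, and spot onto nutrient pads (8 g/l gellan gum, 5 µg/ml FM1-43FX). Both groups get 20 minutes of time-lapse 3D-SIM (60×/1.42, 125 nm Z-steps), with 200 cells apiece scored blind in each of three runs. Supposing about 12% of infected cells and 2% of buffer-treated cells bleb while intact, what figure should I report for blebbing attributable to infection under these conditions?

My first thought is whether the imaging could produce blebs by itself. FM1-43FX is an amphiphile that inserts into the outer membrane, and repeated SIM stacks excite it enough to risk photochemical damage. But the buffer-treated cells get the same dye and light. They also share the dilution, spotting and gellan, which can bind the divalent cations that stabilise lipopolysaccharide. To explain the result, these would have to make about 12% of cells bleb, and together they manage at most about 2%.

Could infection make cells more sensitive to those stresses? Possibly, but the extra blebs would still depend on infection, so they belong in a figure for these conditions. T7 also has a direct route to blebbing, since its lysozyme cuts the peptidoglycan that anchors the outer membrane. I see no need to invoke light damage as the main cause, although I wouldn't assume an identical frequency in unstained broth.

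Then I wonder about unequal observation time. T7 can lyse cells within roughly 15 to 25 minutes at 37 °C, so many infected cells will disappear during the movie while controls remain visible throughout. Subtracting the full control rate could therefore remove slightly too much background. Even if the appropriate background were zero, though, the estimate would only move from 10 to 12 points. Since essentially every cell is infected, I need no correction for uninfected bystanders.

I would report about 10 percentage points of blebbing attributable to infection, or roughly one additional cell in ten blebbing while intact during the 20-minute recording. I would give the underlying 12% and 2% alongside it (about 72 and 12 of 600 cells), with the difference for each run and the delay between adding phage and starting imaging.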